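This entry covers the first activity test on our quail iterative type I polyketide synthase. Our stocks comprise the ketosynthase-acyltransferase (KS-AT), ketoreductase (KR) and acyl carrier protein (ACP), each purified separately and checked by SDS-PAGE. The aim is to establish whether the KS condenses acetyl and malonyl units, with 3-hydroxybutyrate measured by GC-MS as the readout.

1. Always test *E. coli* holo-ACP alongside quail ACP. An excised carrier can load normally yet yield nothing with an active KS, and this free-standing substitute can work when boundary and condition changes fail. Evidence is sparse, so run both.
2. Verify holo content, carrier loading and KS priming by mass spectrometry, because faults here also cause blanks.
3. Combine 100 µM holo-ACP, 5 µM each of KS-AT and KR, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH in 50 mM phosphate (pH 7.5), 1 mM DTT and 10% glycerol. Keep 50 µL at room temperature for three hours.
4. Heat with 0.35 M KOH at 65 °C for 20 minutes to free bound product. Acidify, extract with ethyl acetate, dry, silylate and compare with a standard.
5. Include no-KS and KS cysteine-to-alanine controls to exclude background and host synthases.
6. Read product with only bacterial ACP as evidence of a competent KS and a problematic quail carrier. If neither works, check KR activity on each acetoacetyl-ACP and try full-length synthase, because the KS fragment may be defective.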